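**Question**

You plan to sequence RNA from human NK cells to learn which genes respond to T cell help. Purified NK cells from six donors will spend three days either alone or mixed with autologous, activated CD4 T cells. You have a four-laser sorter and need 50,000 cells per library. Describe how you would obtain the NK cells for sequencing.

**Model answer**

Sorting will infer identity from surface proteins after prolonged mixing. A molecule can remain detectable once separated from its original structure, so staining may record history. For example, antibody-injured nerve endings can still stain for neurofilament after it has fragmented, and be mistaken for intact ones.

Here the misleading remnant is T cell protein on NK cells. They acquire CD3 during contact and become dimly CD4-positive, apparently also by transfer. Excluding these markers would discard real NK cells, probably including those most helped, and so could flatten the expression differences.

I would therefore label NK cells with CFSE before culture in both conditions. After dispersing conjugates with EDTA, I would sort live, dye-positive singlets bearing NK markers, allowing for dilution by division. Dim CD3 or CD4 would be accepted, and T-cell-level brightness rejected. Finally, I would compare CD5, CD4 and CD40LG transcripts with sorted T cells, since borrowed protein should bring little T cell RNA.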